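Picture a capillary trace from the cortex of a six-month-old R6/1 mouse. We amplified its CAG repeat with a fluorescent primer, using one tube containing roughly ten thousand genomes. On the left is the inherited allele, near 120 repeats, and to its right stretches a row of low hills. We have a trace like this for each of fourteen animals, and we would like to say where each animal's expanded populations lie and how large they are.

Amplify that DNA again and the hills may move, grow or vanish. The evidence is slim and the cause unsettled, but perhaps few templates actually amplify. If only a hundred do, a five percent hill rests on five molecules. So check it by running separate PCRs for every mouse, at least three to five to begin with. Scale the traces to equal area and match their peaks. Report each peak's average position and height, their standard deviations, and how often it appeared. If few recur, give the averaged distribution and expanded fraction instead.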